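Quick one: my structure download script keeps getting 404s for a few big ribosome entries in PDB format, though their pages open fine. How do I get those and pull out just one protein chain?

Those entries exceed the legacy PDB format's limits of 62 chains or 99,999 atoms, so download the mmCIF instead from https://files.rcsb.org/download/XXXX.cif, substituting your entry ID.

Find your protein's author chain ID on the entry page, shown as "auth" where the two IDs differ. Biopython uses author IDs by default, and they are case-sensitive. After importing MMCIFParser and MMCIFIO from Bio.PDB, run this with your own ID in place of AB:

```python
s = MMCIFParser(QUIET=True).get_structure("x", "XXXX.cif")
chain = s[0]["AB"]
io = MMCIFIO()
io.set_structure(chain)
io.save("chain.cif")
```

If you need PDB output, call chain.detach_parent(), set chain.id = "A" and save with PDBIO instead, since that format allows only one-character IDs. Ions and waters may share the chain, so filter those out before analysis.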